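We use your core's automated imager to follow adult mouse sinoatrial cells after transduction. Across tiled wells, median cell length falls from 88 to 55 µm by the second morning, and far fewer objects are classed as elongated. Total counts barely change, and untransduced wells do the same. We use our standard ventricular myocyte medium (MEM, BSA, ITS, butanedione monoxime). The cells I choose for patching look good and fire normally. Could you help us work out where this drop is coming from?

My best bet is that many of the cells really are shortening or rounding up in your medium. Butanedione monoxime (BDM) suppresses contraction, but adult mouse nodal cells can still lose their shape in it by about 40 hours, much as they do with no inhibitor. A rounded cell still counts as an object, so totals hold steady, while you naturally patch the few that still look fresh. The untransduced wells argue against the virus. How well BDM works varies between labs, so confirm this in your own cells.

Poor attachment could contribute. Next comes segmentation, because the software can clip thin, faint ends or count debris as cells are lost. Fibroblasts replacing detached myocytes are less likely this early.

Your existing images should separate these. Follow about fifty cells in matching fields from plating to the second morning, with the masks overlaid, and measure them by hand. Smooth cells with retracted ends suggest remodelling, while dense, blebbed balls indicate hypercontracture and death. Long cells with short masks mean we need to adjust the focus or threshold, and small newcomers need excluding from the analysis. A live/dead stain in a spare well will show how much of the count is viable.

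If the shortening is real, split your next three preps between BDM, no inhibitor and 20 µM (S)-nitro-blebbistatin, which is the likeliest to preserve both length and spindle shape. Ordinary blebbistatin at about 6.5 µM also holds length, but loses a few spindles and adds autofluorescence. If you have enough cells, compare M199 with MEM too. Plate on fresh laminin at 10 to 20 µg/mL, allow four hours for attachment with the inhibitor and 10% serum, and change gently to serum-free medium with the same inhibitor. Blue light inactivates ordinary blebbistatin and makes it phototoxic, so with that drug use red-filtered transmitted light and leave GFP imaging until the endpoint. Wash out any inhibitor before recording.

Compare conditions across whole fields at 0 and 40 hours, by length and by live, elongated cells as a fraction of all cells, and patch a few shortened ones as well. If they have normal firing and funny current, the shape change may be tolerable for your experiment. If they don't, and no medium helps, record as early as expression allows and report what fraction met your selection criteria.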